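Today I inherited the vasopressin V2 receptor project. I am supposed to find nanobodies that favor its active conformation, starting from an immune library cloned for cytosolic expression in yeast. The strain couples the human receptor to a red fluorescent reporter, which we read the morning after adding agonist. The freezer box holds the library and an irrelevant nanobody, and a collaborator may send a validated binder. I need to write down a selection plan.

Most people would start by collecting dim cells, reasoning that a nanobody in the G protein pocket blocks signaling. But my nanobodies will be present while the receptor is being made, and human receptors often reach the yeast surface poorly. A stabilizer could act as a chaperone. Below saturation, I should expect roughly this relationship:

Output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor.

Some pairs inhibit, while others gain twofold to more than tenfold with no basal increase. The binding site cannot tell me which I have.

First, I will put the validated binder and irrelevant nanobody in the library format and titrate agonist. I will subtract background and calculate binder-to-control ratios separately at zero and maximal agonist.

Second, I will let those ratios set the gate. Inhibition means collecting dim cells. Enhancement means collecting stimulated bright cells, with the cutoff where benchmark cells are most enriched, loosened to retain twofold enhancers. If the binder never arrives, I will keep both tails separately.

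Third, I will counter-sort any bright pool without agonist and keep cells at control baseline, removing constitutive activators.

Fourth, I will retransform clones. An enhancer must reproducibly raise maximal output while leaving basal output unchanged. I will start at twofold and adjust for control variability.

Fifth, I will measure surface receptor with and without nanobody, using a small luciferase fragment on the receptor's extracellular end and its complement anchored in the periplasm. Surface gains should track signaling gains, and the irrelevant nanobody should do nothing.

Sixth, I will test specificity with an unrelated receptor and conformational preference with an agonist-affinity shift, since fluorescence proves neither.

I should remember that enhancement rests on a few related nanobodies and one mutant receptor, chaperoning on correlation, and this sorting scheme on individual clones. Good trafficking or acute binder delivery might remove the effect, so I will remeasure whenever the construct changes.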